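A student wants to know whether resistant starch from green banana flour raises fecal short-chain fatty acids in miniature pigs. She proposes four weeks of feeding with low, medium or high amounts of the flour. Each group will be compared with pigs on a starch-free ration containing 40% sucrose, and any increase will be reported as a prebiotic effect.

A sugar-rich control can make animals ill. Beagles fed about 45% dextrose have diarrhea, high fecal pH, an altered microbiota and roughly two-thirds less short-chain fatty acid than corn-fed dogs.

**1. Does that rule out her control?**

No. Pigs on sucrose might do well, so she should feed it to a few for up to two weeks. She compares stools, fecal dry matter, intake and weight with those on normal feed, stopping for repeated looseness or falling intake and weight. If it fails, pregelatinized starch is worth trying, with a second pilot to learn whether it helps.

**2. Why isn't beating the control sufficient evidence?**

In dogs, versions of a corn recipe all far exceed the dextrose control in total fatty acids, yet resemble one another despite a fourfold spread in resistant starch. Outcomes vary by laboratory, and banana starch may behave differently, so she must measure its dose response directly.

**3. Which comparisons should she use?**

She should assay the finished feeds, monitor tolerance and compare every pair, then rest her conclusion on the rations that keep the pigs well.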